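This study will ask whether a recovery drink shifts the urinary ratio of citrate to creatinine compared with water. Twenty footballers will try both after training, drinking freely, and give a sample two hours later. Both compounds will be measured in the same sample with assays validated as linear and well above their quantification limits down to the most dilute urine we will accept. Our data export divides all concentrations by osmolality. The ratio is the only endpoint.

Osmolality correction distorts a comparison when a reading does not fall with dilution and the groups differ in how dilute their urine is. The corrected value then tracks the reciprocal of osmolality. If individual corrected concentrations were our endpoints, we would screen their raw values against osmolality before interpreting them.

Our endpoint is a ratio within one sample. With osmolality written as O, the export gives (citrate/O)/(creatinine/O), which equals citrate/creatinine. The divisor cancels however much a player drinks. Both assays also respond linearly throughout the accepted range, so neither half of the ratio is stuck at a fixed reading while the other dilutes.

We will calculate the ratio for each sample and take its natural logarithm. For each player, we will subtract the water value from the recovery-drink value. We will test these differences with a paired t-test, then exponentiate their mean and its 95% confidence limits to give a fold change.

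No additional dilution screen or exclusion rule is needed, and we will analyze the exported ratios as planned.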